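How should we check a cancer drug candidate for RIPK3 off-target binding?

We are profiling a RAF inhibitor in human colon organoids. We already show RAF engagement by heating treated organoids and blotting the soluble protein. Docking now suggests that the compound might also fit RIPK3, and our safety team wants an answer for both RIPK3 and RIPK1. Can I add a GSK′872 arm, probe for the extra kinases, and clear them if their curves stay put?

An unmoved RIPK3 curve would not clear your compound. GSK′872 itself would pass that test in the mouse and human cells examined so far, because it gives no detectable shift of endogenous RIPK3 despite binding and inhibiting the isolated kinase. The evidence is narrow and organoids could differ, but expect that arm to look like vehicle. Base the safety answer on purified protein.

1. Obtain recombinant human RIPK3 and RIPK1 kinase domains. Load roughly 6–12 µg per 25 µl well with SYPRO Orange.

2. Add vehicle or your candidate in a threefold series descending from 30 µM. Give the RIPK3 control wells 30 µM GSK′872. Record fluorescence from 25 to 80 °C, warming by 1 °C each minute.

3. Remove the falling portion after each peak, and fit a Boltzmann curve to find its midpoint, Tm. Fit the differences from vehicle to ΔTm = ΔTmax × C/(K + C), with C as the drug concentration. Do not calculate a safety margin from K, because this apparent affinity can be more than tenfold above the enzymatic IC50.

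4. Measure inhibition in an ADP-detection assay. Suitable starting conditions are 10 nM RIPK3 or 200 nM RIPK1, 10 µM ATP and four hours, with 1 µM GSK′872 marking total RIPK3 inhibition. ATP-site competition is an alternative confirmation.

5. Return to the organoids for RIPK1, checking that GSK′481 stabilizes it. Start with one hour at 20 µM and three minutes of heating over 44–52 °C. An exploratory RIPK3 series at 45–53 °C, recentered on vehicle, lets you see how GSK′872 behaves in your material. A repeatable shift deserves follow-up, whereas no shift leaves the question open.

You can tell the safety team that the RIPK3 kinase domain is probably not a target if the candidate neither stabilizes nor inhibits it in runs where GSK′872 does both.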